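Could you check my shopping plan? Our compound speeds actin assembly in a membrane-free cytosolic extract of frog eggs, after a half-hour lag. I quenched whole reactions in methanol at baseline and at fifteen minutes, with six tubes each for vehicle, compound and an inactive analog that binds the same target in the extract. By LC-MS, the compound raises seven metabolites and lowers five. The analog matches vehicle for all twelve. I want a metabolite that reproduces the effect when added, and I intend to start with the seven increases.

A metabolite's measured level reflects what is made and brought in, minus what is used and sent out. With intact cells, that last term can make an active signal fall in the pellet while it disappears into a large volume of medium. In that setting, decreases deserve testing and the raw medium data need searching.

Your extract has no membranes, and you quenched the whole reaction. Nothing could have been exported from what you measured, so a decrease is a net loss from the system. Adding that metabolite would push its level opposite to the way your compound does. Go ahead with the seven increases.

1. Confirm with ANOVA and Tukey's test that each differs from both vehicle and analog. Your analog already indicates that these are not shared responses, so you need no further profiling.

2. Verify their identities against authentic standards by retention time and fragmentation, and estimate their concentrations in the treated reactions.

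3. Buy those exact molecules. If you must stagger the order, starting with the largest, most reproducible increases is reasonable.

4. Add each to fresh extract over a range that brackets its measured concentration. Match solvent, pH and added volume, since these can alter actin assembly themselves.

5. Measure assembly with your usual assay, running vehicle and the active compound alongside. Check for precipitation at the higher doses, and repeat any positive result in an independent batch of extract.

6. Compare each hit with its structural neighbors and breakdown products to establish which molecule is responsible.

If none works alone, try the seven together at their measured levels. Should that fail too, the compound may act without a metabolite intermediate, through one you did not detect, or by removing an inhibitor. Those would be separate questions, and none is a reason to delay this order.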